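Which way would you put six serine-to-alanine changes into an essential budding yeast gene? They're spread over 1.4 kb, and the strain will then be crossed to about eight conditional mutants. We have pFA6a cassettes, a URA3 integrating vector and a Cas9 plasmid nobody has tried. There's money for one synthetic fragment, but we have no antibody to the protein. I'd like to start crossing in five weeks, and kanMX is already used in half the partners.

I'd replace the endogenous gene with one synthetic fragment carrying all six changes, untagged, and follow it through crosses by PCR. A tag can occasionally turn suppression into enhancement, and a tagged wild type won't reveal an effect that needs both tag and mutations.

- Give the fragment 300 bp of homology on each side, keep the native stop codon, and clone it into your URA3 vector for pop-in/pop-out.
- Transform a diploid, select pop-outs on 5-FOA, sequence the whole gene in about 12 PCR-positive clones because crossovers can drop some sites, then dissect to check viability. Allow all five weeks, including synthesis.
- Since you have no antibody, build tagged mutant and wild type separately for blots.

If time is tight and the sites are near the stop codon, fuse the untagged fragment by PCR to natMX or hphMX beyond the terminator, with a matching marked wild type. I wouldn't stake five weeks on untested Cas9.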